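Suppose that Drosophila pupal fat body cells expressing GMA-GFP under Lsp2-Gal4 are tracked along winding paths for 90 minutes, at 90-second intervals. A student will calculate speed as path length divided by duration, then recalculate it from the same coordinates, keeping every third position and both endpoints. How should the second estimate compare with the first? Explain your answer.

Variation between pupae cannot confound this comparison, because each track is compared with itself.

The cells do carry a label on their locomotor machinery, and such labels can bias a value presented as natural. GMA-GFP changes speed here without the visible actin defects of Utrophin-GFP, so neither appearance nor previous use clears it. For measuring normal speed, one would choose LifeAct-GFP, which has no significant effect.

To affect this answer, however, the label would have to change the relationship that geometry imposes on any track. Replacing three consecutive steps with one straight line cannot lengthen a path, and shortens it wherever it bends. Duration is unchanged. However much the reporter alters movement, the second estimate will be lower, and the student can analyse the tracks as planned.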